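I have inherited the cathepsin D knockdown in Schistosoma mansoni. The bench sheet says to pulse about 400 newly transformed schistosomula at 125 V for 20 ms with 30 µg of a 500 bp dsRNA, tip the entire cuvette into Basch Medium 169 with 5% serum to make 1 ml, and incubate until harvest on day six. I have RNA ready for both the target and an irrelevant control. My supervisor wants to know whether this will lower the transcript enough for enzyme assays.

My first question is where the dsRNA spends those six days. Electroporation disappoints when young schistosomula are washed straight afterwards, because most silencing comes from continued soaking, probably by way of the gut. Washed worms lose only 0–15% of a gut transcript and about half of a tegument transcript.

Here the entire cuvette goes into the well. That leaves 30 µg/ml around the worms until harvest, which is a full soaking dose. I can follow the sheet as written.

I will keep the dose, since more is unlikely to improve silencing and going above 90 µg/ml risks toxicity. The medium is also right, as survival is far better in Basch than in RPMI.

Cathepsin D is a gut protease, so I expect roughly 75% knockdown or better, compared with 40–75% for genes outside the gut and tegument. The evidence behind those figures is narrow and laboratories disagree, so I will check with a pilot against identically pulsed worms given the irrelevant dsRNA.

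That pilot will set the replication. I will turn fractional knockdown k into d = −log2(1 − k), take s as the standard deviation of paired ΔCt differences, and plan about 8(s/d)² + 2 independent batches for 80% power at two-sided 5% significance. If k is 0.75 and s is 0.5, three or four will do.

My primers must sit outside the dsRNA region so that leftover template DNA cannot mask the drop. I will measure untargeted transcripts and enzyme activity whether or not the worms look different.

Separating out the pulse's contribution would take four controlled arms: soak only, pulse then soak, pulse then wash, and pulse before adding dsRNA. My supervisor's question does not depend on that, so I will start the pilot with the existing protocol.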